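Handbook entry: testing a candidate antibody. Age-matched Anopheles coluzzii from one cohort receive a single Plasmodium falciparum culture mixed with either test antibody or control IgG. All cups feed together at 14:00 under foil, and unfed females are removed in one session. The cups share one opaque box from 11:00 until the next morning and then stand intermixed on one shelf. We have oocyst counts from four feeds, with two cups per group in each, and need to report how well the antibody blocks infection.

1. Check how each group was lit. Darkness from a few hours before feeding until the next morning raises oocyst prevalence and intensity, even with matched feeding times and similar meals, so unequal lighting can imitate blocking. Here all cups shared the box, the foil and the shelf. The ordinary comparison is therefore valid, with no lighting term or extra feed.
2. Look for at least 50% prevalence and five oocysts per midgut in the controls, because weak infections give unreliable estimates of blocking.
3. Fit infection status with a binomial model and counts with a negative binomial model, since counts vary widely between females. Add zero inflation if empty midguts are more common than the model predicts.
4. Make antibody a fixed effect, with feed and cup as random effects, because females fed together are not independent. Inspect each feed for consistency.
5. Calculate efficacy as 100 × (1 − treated/control) for both prevalence and mean count, since prevalence saturates in heavy infections. Report both with confidence intervals and the control values.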